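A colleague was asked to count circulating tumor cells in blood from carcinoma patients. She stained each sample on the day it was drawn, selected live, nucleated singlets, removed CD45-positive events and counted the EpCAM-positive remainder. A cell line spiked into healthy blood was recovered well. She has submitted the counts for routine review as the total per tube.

Some genuine circulating tumor cells carry CD45, possibly delivered by leukocyte vesicles, so her totals may be low. Ordinary spiked cells start without CD45 and cannot expose that loss.

She should repeat the stain with a pooled lineage channel of CD3, CD14, CD16, CD19, CD20 and CD56, then count lineage-negative, EpCAM-positive cells. CD45, read separately, should merely label the subsets. This rescue is partial, because other tumor cells carry CD3, CD14 or CD16. She should therefore save lineage-positive, EpCAM-positive events apart, accepting or rejecting them only after imaging and preferably copy-number analysis.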